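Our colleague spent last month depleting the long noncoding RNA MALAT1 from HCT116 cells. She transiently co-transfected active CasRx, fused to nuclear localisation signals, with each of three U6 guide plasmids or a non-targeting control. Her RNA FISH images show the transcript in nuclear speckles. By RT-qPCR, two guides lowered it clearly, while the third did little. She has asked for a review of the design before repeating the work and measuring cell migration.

The design is appropriate, and she should keep it. Guide location becomes a problem when plasmid-expressed Cas13 has to act in the cytoplasm, for example to stop translation or protect a miRNA site. Guides made from U6 mostly stay in the nucleus, even if the protein carries an export signal. The remedy in that setting is a modified U1 cassette, whose products are capped and exported.

Her images place the target in nuclear speckles, and her enzyme is directed to the nucleus. U6 therefore supplies guides to the right compartment, and exporting them would move them away from MALAT1. The weak third guide more probably reflects a poor spacer or an inaccessible site.

She can continue with the ordinary procedure.

1. Retain nuclear CasRx and the U6 vector, and take the two effective spacers forward separately.
2. Include the non-targeting U6 guide in every run, using equal plasmid amounts. Check that transfection efficiency is similar across conditions, since untransfected cells dilute the apparent knockdown.
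3. Perform at least three independent transfections and harvest them after the same interval.
4. Extract total RNA with a method that lyses nuclei, treat it with DNase, and include controls without reverse transcriptase.
5. Subtract the Ct of a stable reference gene from the MALAT1 Ct to obtain ΔCt. Subtract the non-targeting ΔCt to obtain ΔΔCt. Provided both assays amplify with close to full efficiency, the fraction remaining is 2 raised to the power of −ΔΔCt.
6. Repeat the FISH with fixed exposure settings to confirm that the speckle signal falls.
7. Measure migration alongside viability and cell number, because active Cas13 can damage bystander RNA and unhealthy cells may move less.

If both guides deplete the transcript and change migration in the same direction without harming the cells, she has reasonable grounds to link the effect to MALAT1. No recloning is needed.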